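A microbiologist would naturally assume that a fungus growing well at 37°C can tolerate the warmth of a mouse. Yet mice approach 38°C at night, and some mutants that look normal at the lower temperature barely grow at the higher one.

A skin biologist might likewise dismiss an extract that leaves pigment genes quiet in isolated cells. If it works by strengthening a hormone signal from neighbouring cells, though, it has nothing to act on until a little hormone is supplied. Both negatives hold only for the conditions tested.

**Exercise**

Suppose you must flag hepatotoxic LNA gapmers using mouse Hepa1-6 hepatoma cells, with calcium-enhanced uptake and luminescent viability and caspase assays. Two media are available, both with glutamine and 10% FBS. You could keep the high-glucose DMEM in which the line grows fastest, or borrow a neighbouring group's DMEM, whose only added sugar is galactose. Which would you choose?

**Solution**

Conditions chosen for easy growth often leave a defect untested. Glucose is the equivalent of 37°C: it lets hepatoma cells obtain ATP while asking little of their mitochondria. Galactose forces respiration, giving an injury the chance to matter, as the extra degree or the hormone does for the other effects. Because mitochondrial damage probably contributes to gapmer toxicity, the first medium risks clearing harmful sequences.

Favour the second. Huh-7 cells can respond faintly to a hepatotoxic gapmer in glucose but die clearly in galactose, although Hepa1-6 needs its own check. Prepare glucose-free DMEM with 10 mM galactose, 10% FBS and 9 mM added CaCl₂. Pilot toxic and tolerated oligos up to 2–3 µM for two to five days in both sugars. Proceed if untreated galactose cultures remain healthy and only the toxic control kills.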